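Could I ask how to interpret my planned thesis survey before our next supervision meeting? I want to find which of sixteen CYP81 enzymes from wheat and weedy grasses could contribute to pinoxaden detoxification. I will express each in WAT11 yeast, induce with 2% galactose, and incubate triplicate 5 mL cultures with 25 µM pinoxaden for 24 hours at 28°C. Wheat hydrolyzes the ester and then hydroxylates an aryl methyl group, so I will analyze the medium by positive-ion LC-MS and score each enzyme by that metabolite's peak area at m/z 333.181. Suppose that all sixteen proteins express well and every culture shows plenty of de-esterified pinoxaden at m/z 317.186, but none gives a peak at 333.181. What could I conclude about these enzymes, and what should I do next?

My first thought is that none of these enzymes attacks pinoxaden, but I need to see whether a blank at one mass supports that.

Could the system simply be inactive? Expression is good and WAT11 supplies a plant P450 reductase, so the obvious failures are unlikely, although protein abundance doesn't prove activity. The 317.186 peak shows that the de-esterified substrate is present and ionizes. However, ester hydrolysis needs no P450 and could occur outside the cells, so that peak would appear with dead enzymes too.

Could uptake or product retention be the problem? A weak acid should enter yeast reasonably well from acidic medium over 24 hours, and I'd expect some hydroxylated product to escape. I consider these smaller risks.

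What about hydroxylation elsewhere on the molecule? A stable positional isomer would still appear at 333.181, so I would see it if I examined the whole chromatogram.

That leaves the assumption that these individual enzymes, including those from weeds, make the product seen in whole wheat. They need not. Pinoxaden also has an oxadiazepane ring, and oxidation beside its oxygen or nitrogen could give an unstable intermediate that dehydrates, or opens and reacts further. Water loss, for example, would give 333.181 − 18.011 = 315.170. Even wheat's alcohol could be oxidized onward to an acid. An effective enzyme could therefore score zero, and plenty of remaining substrate wouldn't exclude partial conversion.

So I would conclude only that the expected metabolite did not detectably accumulate in the medium. I wouldn't exclude any of the sixteen from detoxification.

Next I would analyze the cultures by full-scan high-resolution LC-MS, look for any enzyme-dependent product, and characterize it by fragmentation. I'd build in two controls: empty-vector cultures to identify what yeast and medium do alone, and extract from treated wheat spiked into medium to show that the known metabolite is detectable.

I am sure the single-mass screen is too narrow for your question. I think another product is a realistic prospect, though far from certain, and finding one would make that enzyme a candidate until the product proves less herbicidal.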